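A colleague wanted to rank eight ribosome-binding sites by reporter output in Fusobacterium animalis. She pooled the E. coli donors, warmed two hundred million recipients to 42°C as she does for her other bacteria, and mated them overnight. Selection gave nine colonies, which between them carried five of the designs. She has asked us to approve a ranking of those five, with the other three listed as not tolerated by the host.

Only about one untreated F. animalis cell in ten to a hundred million becomes a transconjugant, so chance easily explains her missing designs. Covering eight takes about 41 independent transconjugants, or 0.4 to 4 billion untreated recipients. Before ranking, she should repeat at the upper figure and replace the warming, which has no established benefit here, with 15 minutes in 12% ethanol, washed out before the donors are added. A roughly fourfold improvement is plausible, although support is limited to one strain, so she should include untreated controls.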